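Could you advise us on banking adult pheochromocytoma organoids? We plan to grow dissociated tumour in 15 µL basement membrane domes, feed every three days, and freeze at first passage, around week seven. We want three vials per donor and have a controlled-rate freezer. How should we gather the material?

Gathering means deciding what to throw away, and a target that has changed compartments can leave with the waste. In milk testing, an acetone wash meant to remove fat can strip fluorinated pollutants from amine-coated particles, probably because they are held partly hydrophobically.

Your equivalent waste is the medium and the emptied plate. Save only the dome and you may bank the wrong thing. Organoids in these cultures can form outside it from about day 14, whereas the large mass inside is a contracted cell network of unknown role.

Scan whole wells weekly and check spent medium before discarding it. At harvest, retain the medium, rinse the floor, and then dissolve the dome. Label dense clusters separately and rescan the well. Test-thaw a vial too, because recovery after freezing is unproven.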